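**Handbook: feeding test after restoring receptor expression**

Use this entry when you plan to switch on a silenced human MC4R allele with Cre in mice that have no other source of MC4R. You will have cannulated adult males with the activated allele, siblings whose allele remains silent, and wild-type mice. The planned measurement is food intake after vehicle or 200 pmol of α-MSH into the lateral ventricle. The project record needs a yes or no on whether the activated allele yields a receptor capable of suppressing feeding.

Run the single high dose as planned. Such a dose is inadequate when a humanized line is to be certified as a normal control, because animals with reduced sensitivity can still respond fully to it. Here the record asks only whether the receptor works at all, and one high dose is enough to show that.

1. **Let the mice recover from surgery and get used to handling.** Stress reduces eating and makes a peptide effect harder to see.

2. **Record baseline intake the day before each injection.** Use the same five hours as for the test, since feeding varies with both the animal and the time of day.

3. **Prepare α-MSH at 100 pmol/µL in artificial cerebrospinal fluid.** A 2 µL injection then delivers 200 pmol, giving a working receptor a good opportunity to act.

4. **Assign mice in each group at random to peptide or 2 µL of vehicle.** Vehicle accounts for the injection itself. Wild-type mice show that the peptide is active, and siblings with the silent allele show what happens without the receptor.

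5. **Inject two hours before lights off and measure intake for five hours.** This window covers the start of night feeding, when there is enough eating for a reduction to be visible. Collect spilled food so that it is not counted as eaten.

6. **Express intake relative to each mouse's baseline and test the group-by-treatment interaction.** Comparing the peptide effect directly between activated and silent animals ties the response to the restored receptor.

7. **Enter the answer with its dose and route.** If α-MSH suppresses intake in the activated animals beyond any change in their silent siblings, record that the allele produces a functional receptor, as shown by reduced feeding after 200 pmol of intracerebroventricular α-MSH, and mark the test complete.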